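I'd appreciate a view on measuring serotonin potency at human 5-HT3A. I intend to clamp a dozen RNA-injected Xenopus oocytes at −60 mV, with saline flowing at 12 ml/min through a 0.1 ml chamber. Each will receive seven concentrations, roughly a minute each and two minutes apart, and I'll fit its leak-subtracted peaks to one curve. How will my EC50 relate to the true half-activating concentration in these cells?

Your fitted EC50 should be a good estimate of the concentration that gives half the maximal peak current. The chamber receives a full volume every 0.5 seconds, so serotonin arrives quickly relative to responses near the midpoint, and fitting each oocyte separately removes differences in current size.

Could rundown over seven applications distort it? The receptors will desensitise during a minute of serotonin, but this is reversible, and each two-minute wash supplies about 240 chamber volumes and time for substantial recovery. The whole series lasts only about 20 minutes, over which healthy oocytes are usually stable. The 5-HT3A curve is also steep, with a Hill coefficient of roughly 2–3, so even a 10–20% loss by the end of an ascending series would lower the EC50 by only around 10%. That is within ordinary variation between cells.

The straightforward reading holds. Expect a value close to the true one, probably in the low micromolar range, and report the mean log EC50 of the twelve oocytes with its confidence interval.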